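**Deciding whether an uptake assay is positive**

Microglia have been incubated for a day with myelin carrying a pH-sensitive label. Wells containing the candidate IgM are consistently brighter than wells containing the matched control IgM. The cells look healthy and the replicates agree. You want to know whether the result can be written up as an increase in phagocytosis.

Compare the candidate with vehicle first. An isotype IgM is not always inert, and it can create this pattern by lowering uptake in the control wells. If you lack wells containing cells, myelin and vehicle, rerun all three conditions together.

Across at least three independent experiments, use log ratios to estimate confidence intervals for candidate/vehicle, control/vehicle and candidate/control. Write "increased" only when the first interval exceeds 1 throughout, and add "specifically" only when the third does too. Report the second as well, since it shows whether your control suppresses uptake.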